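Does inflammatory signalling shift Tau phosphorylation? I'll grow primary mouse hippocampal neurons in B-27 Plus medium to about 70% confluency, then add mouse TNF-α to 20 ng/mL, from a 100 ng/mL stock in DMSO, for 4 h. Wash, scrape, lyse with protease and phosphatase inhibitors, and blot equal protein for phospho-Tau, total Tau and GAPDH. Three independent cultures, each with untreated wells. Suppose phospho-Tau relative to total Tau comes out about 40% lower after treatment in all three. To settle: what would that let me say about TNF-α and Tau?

The obvious reading is that TNF-α lowers Tau phosphorylation at this epitope. But reaching 20 ng/mL from a 100 ng/mL stock is only a five-fold dilution, so treated neurons sit in 20% DMSO, roughly 200 times the usual 0.1%, while untreated wells get none. Four hours of that will damage membranes and kill many neurons, and injury alone can dephosphorylate Tau as ATP falls. Normalising to total Tau won't correct this, and all three cultures share the problem. I need to repeat with an aqueous stock, around 20 µg/mL in PBS with BSA, and matched vehicle wells. As planned, the 40% drop could be entirely solvent injury and says nothing reliable about TNF-α.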